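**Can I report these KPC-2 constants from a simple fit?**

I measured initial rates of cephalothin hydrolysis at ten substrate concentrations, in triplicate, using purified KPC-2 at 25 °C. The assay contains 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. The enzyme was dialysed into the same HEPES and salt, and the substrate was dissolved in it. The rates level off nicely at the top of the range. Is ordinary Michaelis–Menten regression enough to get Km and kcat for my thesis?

**Best answer**

Yes, the ordinary fit is right for your data.

The time to worry with KPC-2 is when the assay contains phosphate. It is a competitive inhibitor with a Ki of roughly 7 mM, so the traditional 50 mM buffer pushes Km and inhibitor IC50 values up severalfold while leaving the curve hyperbolic. People in that position need to move to dilute HEPES with NaCl, and they can expose the interference by varying buffer concentration at fixed ionic strength.

You already have 10 mM HEPES with salt, and neither of your stocks brings in phosphate. Concentrated HEPES can raise Km, but yours is dilute. You have nothing to correct and no reason to repeat the experiment, so proceed like this:

1. Confirm that each rate comes from the early, linear part of the trace, ideally before about 10% of the substrate is consumed.
2. Subtract the slope of a blank without enzyme.
3. Convert absorbance slopes to concentration per second, using the path length and the change in molar absorptivity on hydrolysis.
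4. Fit the untransformed replicate rates to v = Vmax[S]/(Km + [S]) by nonlinear regression. Avoid double-reciprocal plots for estimation, because they distort the errors.
5. Look for trends in the residuals, and make sure your concentrations extend from below Km to several times above it.
6. Divide Vmax by the active enzyme concentration to get kcat, then calculate kcat/Km. If you only know total protein, say so.
7. Report confidence intervals, together with temperature, pH, buffer concentration and salt.

In your discussion, compare your numbers directly only with those obtained in matching buffer and salt. A higher published Km measured in phosphate would be expected and would not suggest a fault in your work.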